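Read a yeast rescue hastily and you'll conclude that extra normal protein cures the defect. But the cloned gene may end in a foreign tail, which produces the rescue by some unknown route. A detection tag can mimic that tail, and seem to confirm your conclusion.

Now take Tau, a protein that binds cell surfaces. Put a bulky enzyme on its N-terminus and binding can vanish, probably because a binding region is covered. In both cases, we credit the protein with something its attachment did.

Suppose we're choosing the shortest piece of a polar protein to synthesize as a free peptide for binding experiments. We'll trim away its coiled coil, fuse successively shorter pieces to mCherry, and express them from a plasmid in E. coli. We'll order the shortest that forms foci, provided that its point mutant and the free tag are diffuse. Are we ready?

Notice that we select with a label and then work without it, so any contacts that it contributes will disappear. Tau warns us about missing a good piece, but yeast is the closer match: mCherry is our foreign tail, and foci are our rescue. We could buy a peptide that barely binds alone. Our controls establish only that its sequence is needed.

So, not yet. Supposedly monomeric mCherry can apparently do a deleted dimerization domain's job, and switching ends, as you would for Tau, needn't stop that. Screen with superfolder GFP carrying lysine at 206, and check the plasmid, because the original has valine. Alongside, at similar protein levels, run two dimerizing versions, alanine 206 and tyrosine 149. If a piece localizes only with those, choose a longer one or plan to dimerize it.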